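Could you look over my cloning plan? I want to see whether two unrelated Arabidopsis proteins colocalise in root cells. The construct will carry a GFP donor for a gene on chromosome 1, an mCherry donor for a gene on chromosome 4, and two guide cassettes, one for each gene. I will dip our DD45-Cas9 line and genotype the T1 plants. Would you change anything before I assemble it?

Your two cassettes address different genes, so each insertion site has just one guide. Cassette number becomes a concern when several are aimed at a single knock-in site that one guide already serves well. At Arabidopsis ROS1, three or four then depress precise yield severalfold while junction positives hold up. Experience varies among labs, so that kind of design calls for comparing one cassette with three on full-length alleles. In yours, removing a cassette would simply leave one donor without a cut to repair.

I would proceed in the ordinary way:

1. Assemble both donors and both cassettes, and dip your Cas9 line.
2. Select T1 plants and run a separate junction PCR for each gene.
3. Confirm candidates with primers outside both homology arms of the relevant gene, since one good junction does not establish an intact allele.
4. Keep any plants with both correct alleles. If the tags turn up in separate plants, cross the confirmed lines.

Go ahead and build it with both guides.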